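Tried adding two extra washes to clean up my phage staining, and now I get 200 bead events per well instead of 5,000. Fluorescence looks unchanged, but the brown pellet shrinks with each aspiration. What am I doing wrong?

You're almost certainly aspirating beads with each wash. The survivors stain normally, which is why fluorescence is unchanged.

- Leave the plate on the magnet for two minutes, and keep it there while aspirating.
- Pipette slowly, away from the pellet, leaving 20 to 30 µL. Avoid vacuum, or raise the washer's probes.
- Include 0.05% Tween-20 and 0.1% BSA so beads don't cling to plastic.

To confirm, put your discarded washes in a tube against a magnet and look for a brown deposit. If losses continue, check that the plate sits flush on a magnet designed for it. Unless the extra washes lowered your negative control, return to the original number and tackle background with better blocking or more dilute phage.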